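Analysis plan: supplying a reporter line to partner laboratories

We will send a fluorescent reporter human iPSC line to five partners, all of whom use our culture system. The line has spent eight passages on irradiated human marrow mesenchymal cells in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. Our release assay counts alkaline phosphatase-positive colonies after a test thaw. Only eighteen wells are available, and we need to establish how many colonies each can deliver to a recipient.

Convention would have us ship collagenase clumps, but on these feeders that can yield fewer colonies than freezing single cells. Although isolated cells survive poorly, a well supplies far more of them than clumps, which may explain their advantage.

We will therefore pilot both harvests on matched wells. For single cells, we will rinse with PBS, incubate in Accutase at 37°C until colonies disperse, dilute, strain, count and spin at 200 × g for five minutes. Each well will fill one vial, frozen by our DMSO procedure.

Each thaw will seed triplicate wells of fresh mesenchymal feeders. Neither we nor recipients will add bFGF, because it suppresses single-cell recovery in this system.

The endpoint is the mean count of undifferentiated, phosphatase-positive colonies near day 12, divided by the fraction of a harvested well seeded per recovery well. Supporting evidence is limited, so shipments will be sized from our pilot without assuming any fold gain. Release also requires pluripotency markers and a normal karyotype, since dissociation can select abnormal clones.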